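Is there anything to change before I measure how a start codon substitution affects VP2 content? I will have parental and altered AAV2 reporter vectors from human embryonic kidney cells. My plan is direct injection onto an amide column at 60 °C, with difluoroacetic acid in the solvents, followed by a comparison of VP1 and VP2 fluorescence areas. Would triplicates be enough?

Best answer: Temperature matters more here than replication. With AAV2 at 60 °C, the two peaks overlap and some of what you call VP2 is really VP1. The VP1:VP2 ratio shrinks by roughly half, and the less abundant protein can appear the more abundant, however closely your triplicates agree. At 25 °C, the trace returns nearly to baseline between them. Integrate them separately there, remembering that VP1 elutes first, and divide VP2's area by the total capsid protein area to get its share. Run both vectors at 25 °C.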